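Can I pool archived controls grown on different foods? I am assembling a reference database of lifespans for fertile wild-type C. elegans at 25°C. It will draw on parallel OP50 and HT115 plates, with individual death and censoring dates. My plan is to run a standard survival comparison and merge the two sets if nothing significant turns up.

Keep them separate. In such worms, mean lifespan is roughly 15% longer on HT115, yet logrank can come back nonsignificant because the foods differ mostly in early mortality.

Specify the generalized Wilcoxon test, which emphasizes early deaths, before opening the files, and report it with logrank, stratifying both by experiment. If the curves have already influenced your choice, confirm with new plates. Pooling would require replicated comparisons with a confidence interval for the mean difference that excludes anything your users would care about. Build one reference curve per food.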